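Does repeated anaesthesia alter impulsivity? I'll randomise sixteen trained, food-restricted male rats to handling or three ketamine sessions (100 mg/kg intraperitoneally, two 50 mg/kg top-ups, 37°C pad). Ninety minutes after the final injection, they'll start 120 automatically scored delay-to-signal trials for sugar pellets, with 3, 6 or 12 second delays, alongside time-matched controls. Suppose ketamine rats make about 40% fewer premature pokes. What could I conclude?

I could conclude that rats poke less shortly after ketamine, but not that repeated anaesthesia changes impulsivity. Each session delivers 200 mg/kg, and ninety minutes after the last injection, ketamine and active norketamine will still be present. Sedation, poor coordination or reduced appetite could easily produce a 40% fall, because a rat that responds less also makes fewer premature responses. Handled controls share none of these effects.

I should check omissions, response latencies and pellet collection for general slowing, then test after several days of washout, once those measures and body weight match controls. A selective reduction in premature pokes that persisted then would support a change in impulsivity.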